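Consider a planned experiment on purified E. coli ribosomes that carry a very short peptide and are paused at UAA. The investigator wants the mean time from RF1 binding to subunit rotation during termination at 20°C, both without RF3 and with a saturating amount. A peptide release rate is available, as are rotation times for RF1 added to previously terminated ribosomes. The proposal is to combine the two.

Question 1. Will the combined times describe termination?

No. Previously terminated ribosomes report rebinding, which bypasses a long delay of unknown cause. The first wait lasts about 30 s even when RF3 is saturating, whereas release supplies only about 0.5 s to the sum. The estimate will be roughly fivefold too short without RF3, and a kinetic model predicts about thirtyfold at saturation.

Question 2. Could the investigator measure first termination at 30°C and use that value?

No. The extra delay is so sensitive to temperature that only about a second remains at 30°C. The warmer measurement would make the proposed sum look nearly adequate while missing most of the wait at 20°C.

Question 3. How should the interval be obtained?

Immobilize ribosomes that still bear peptidyl-tRNA and keep them at 20°C. Deliver labeled RF1 and GTP, with or without RF3, while recording intersubunit FRET for six minutes with long-lived dyes. For each ribosome, subtract the time of its first RF1 binding from the time of rotation. Set later bindings aside, and report the mean first wait for each RF3 condition.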